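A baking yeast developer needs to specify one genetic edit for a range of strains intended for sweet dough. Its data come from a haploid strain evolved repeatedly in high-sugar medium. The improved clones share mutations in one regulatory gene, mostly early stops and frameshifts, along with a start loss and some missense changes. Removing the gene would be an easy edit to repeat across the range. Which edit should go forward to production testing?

The choice follows from how the mutation list arose. Mutation supplied alleles, selection enriched those that grew well in sugar, and software labeled them from their sequence. Nothing in that process measured the effect of removing the gene.

Write G(a, E) for growth with allele a in environment E. Recurrence suggests that G(observed, sugar) > G(wild type, sugar). Recommending removal requires G(deletion, sugar) > G(wild type, sugar). To get from one to the other, we must assume that the observed alleles act like a deletion.

They often do, but a stop, frameshift or start loss leaves most of the DNA in place, possibly with residual or altered function. If that function is needed in sugar, deletion can make growth worse. Nor does equality in one environment imply equality in another, so related stresses and reporters cannot close the gap. How often reversal happens is unknown, and the missing terms must be measured.

1. Select several observed alleles, including an apparent null and a missense change.
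2. Build each exactly at the ancestor's native locus, matching any marker in the wild-type control. This matters most, because it isolates the change that was selected.
3. Spot tenfold dilutions of the ancestor, reconstructions, evolved clones and any available deletion on the original high-sugar medium and on normal medium.
4. Accept an allele as sufficient if it reproduces its clone's growth. Accept deletion as a substitute only if it matches too.
5. Backcross. One locus predicts two tolerant spores per tetrad. In tolerant and sensitive pools of about twenty spore clones each, causal or tightly linked variants approach 100% and 0% of reads, and unlinked passengers stay near 50%. Look here for further contributors if reconstructions fall short.
6. Score the heterozygous diploid. Recessiveness does not prove complete loss, but it suggests that every copy will need editing.

Send a verified allele forward, and retest it in each production background and in dough.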